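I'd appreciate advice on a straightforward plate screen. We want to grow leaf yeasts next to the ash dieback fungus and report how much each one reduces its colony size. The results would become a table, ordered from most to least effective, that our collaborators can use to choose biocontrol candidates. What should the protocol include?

A table ordered on size alone could put first a yeast that leaves the pathogen fully viable, while burying most that prevent regrowth. The leading explanation is that some yeasts merely slow the fungus and others destroy its hyphae after it has spread, although a less likely one is that transferred cells or inhibitors keep survivors from growing again.

Give each pairing three plates, and use two or more pathogen strains, since a yeast can abolish regrowth in one and spare another. Grow the fungus alone and with a non-antagonistic isolate too. Expect that isolate to reduce growth by around 15–30%, and treat it as your baseline.

While controls are still short of the rim, calculate 100 × (C − T)/C from diameters alone (C) and paired (T). Next, subculture equal plugs of remaining pathogen from all plates. Read regrowth after a fortnight as a percentage of the untreated control, noting any yeast growth. Check zeros with a viability stain of recognizable pathogen hyphae.

Give your collaborators both columns for each strain, and recommend comparing killers with reversible inhibitors on plants once identity and safety are cleared.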